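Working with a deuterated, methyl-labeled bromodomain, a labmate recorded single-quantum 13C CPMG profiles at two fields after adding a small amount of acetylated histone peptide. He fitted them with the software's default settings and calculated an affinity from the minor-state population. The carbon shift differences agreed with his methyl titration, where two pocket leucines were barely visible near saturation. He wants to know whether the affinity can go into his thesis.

He should refit first. Methyl carbons, like amide nitrogens, relax faster when a complex interconverts between conformations, and the faded leucines point that way. Defaults that equate free and bound R2 then undercount the complex, making binding look weaker even though the shifts are right.

He should derive Kd from the titration, use it with his total concentrations to lock the bound population, and let each methyl's bound R2 vary separately from its free R2. High fitted values at those leucines would support this reading. The titration Kd is the one for his thesis.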